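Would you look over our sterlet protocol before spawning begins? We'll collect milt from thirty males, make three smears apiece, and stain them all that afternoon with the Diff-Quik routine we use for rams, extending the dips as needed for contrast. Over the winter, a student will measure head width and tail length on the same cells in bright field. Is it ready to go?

Not quite everything here has been tried on your animal: you're transferring a preparation and adjusting it by visibility alone. A procedure tuned that way can deform a specimen while appearing to improve it, and processing the whole collection at once leaves no chance to recover.

Your longer dips would be chasing the tail, possibly at the head's expense. The student could spend the winter recording inflated widths, with no fresh milt left for a repeat. For sterlet this is a suspicion, drawn from a small amount of work on a close relative, so I'd hold the batch for one check.

In Russian sturgeon, sperm heads swell in Diff-Quik even though fixed, and in plain eosin too. The reason is unknown, and no tested timing leaves the head unswollen with the tail clear. Spermac manages both, with measurements close to those from electron microscopy.

Take your first male and prepare Spermac smears beside the usual ones. Fix for 5 minutes, dry for 15 minutes at 37 °C, and stain for 1 minute each in A, B and C, washing in tap water after each. Air-dry, then compare both sets at 1000× with unstained cells from that fish. Commit the other males only to a method that keeps the unstained head width and lets you follow each tail to its end.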